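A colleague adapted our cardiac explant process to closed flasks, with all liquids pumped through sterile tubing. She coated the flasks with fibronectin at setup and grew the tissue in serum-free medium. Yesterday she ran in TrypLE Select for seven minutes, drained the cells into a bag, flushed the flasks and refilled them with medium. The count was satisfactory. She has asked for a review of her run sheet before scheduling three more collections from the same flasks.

The run sheet needs a fibronectin step after each flush. The digestion may have removed the initial coating, and neither flushing nor defined medium can be trusted to restore it. Later bags could hold very few cells even though the tissue still releases them.

She should connect a bag of 10 µg/mL fibronectin in saline, cover the growth surface and explants for 30 minutes, then drain and feed. Yesterday's flasks should be treated now. The effect is not well established across setups, so comparing repeat yields with an untreated flask is worthwhile.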